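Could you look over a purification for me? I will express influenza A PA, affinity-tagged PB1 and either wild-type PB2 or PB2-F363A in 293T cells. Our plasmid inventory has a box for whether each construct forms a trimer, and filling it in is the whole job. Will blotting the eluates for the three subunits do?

Yes, it will. Extra controls matter when someone attributes a behaviour, such as faster nuclear movement, to lost cap binding. That is because F363A can assemble properly in 293T cells while losing most of its association with RNA polymerase II.

Your inventory asks only about assembly, which co-purification measures directly. Harvest at 42 h, purify through PB1, and blot inputs and eluates for all three subunits, with a mock sample to show background. If the mutant brings down wild-type amounts of PB2 and PA relative to PB1, record it as forming trimers.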